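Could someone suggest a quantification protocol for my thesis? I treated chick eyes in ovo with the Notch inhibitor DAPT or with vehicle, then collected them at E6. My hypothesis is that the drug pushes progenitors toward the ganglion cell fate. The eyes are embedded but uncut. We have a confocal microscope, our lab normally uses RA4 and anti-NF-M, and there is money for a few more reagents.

The natural first move is to count cells with your usual antibodies. However, precursors of all five neuronal classes pass through a phase of expressing both antigens, so extra neurons of any kind would resemble a fate switch. The overcount is unmeasured but probably substantial. Filtering by morphology or location fails because amacrine and horizontal precursors also migrate vitreally. Use this procedure instead.

1. Pair embryos by Hamburger–Hamilton stage, since E6 covers stages 27–31 and staining changes considerably across them.
2. Collect 10 µm sections at one consistent location 50–600 µm from the optic nerve head. The periphery lags behind the center.
3. Apply mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI. Mouse anti-Hu C/D (1:100) is an alternative to Islet1 that shows migrating cells better, so never switch partway.
4. Include an antibody to choline acetyltransferase (ChAT). Both your collection age and a drug that hastens differentiation call for it. Cholinergic amacrine cells sit among ganglion cells, express Islet1 and lack Prox1.
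5. Acquire thin optical planes and count Islet1-positive cells negative for both Prox1 and ChAT, from one retinal surface to the other. If ChAT is unavailable, cross-check with Brn3a, which cholinergic cells lack, although it may miss some ganglion cells.
6. Verify in DAPT and vehicle eyes that your marker avoids AP2α-positive cells, and that Islet1 and Hu C/D mostly coincide. Neither check replaces step 4.
7. To pair two mouse antibodies, dilute the first until only tyramide amplification reveals it (about 1:5,000 for Islet1). Develop it, then stain normally with the second. Confirm that the ordinary secondary cannot see the first.

Treat the totals as estimates, since the marker assignments have not been confirmed by lineage tracing. From E7, Islet1 and Hu C/D label other classes too widely. Report any NF-M totals as mixed neuronal precursors and young neurons.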